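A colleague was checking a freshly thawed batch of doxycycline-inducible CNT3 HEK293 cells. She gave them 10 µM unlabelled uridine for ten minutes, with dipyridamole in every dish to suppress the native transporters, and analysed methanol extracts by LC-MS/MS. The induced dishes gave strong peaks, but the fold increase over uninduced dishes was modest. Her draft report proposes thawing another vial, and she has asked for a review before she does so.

Each peak comes from the unchanged uridine remaining after the washes, whether it came from the buffer or from the cells themselves. Dipyridamole closes ENT1 and ENT2 as exits as well as entrances. It can strengthen the induced signal while raising the control proportionally more, enough to cost about half the ratio. Retention of the cells' own uridine is a plausible but untested explanation.

The report therefore cannot yet blame the batch. She should keep these cells and repeat the assay in triplicate with 50 nM nitrobenzylthioinosine (NBMPR), with 5 µM dipyridamole and with no inhibitor. NBMPR blocks ENT1 and tends to leave controls low. Each condition needs induced dishes, uninduced dishes and its own blanks without uridine. Higher blanks under dipyridamole would support the retention explanation.

She should normalise to protein, divide induced by uninduced without subtracting those blanks, and adopt the condition with the widest ratio. The batch can then be judged against known-good cells assayed the same way. That choice covers uridine only, since dipyridamole may be best for a drug such as gemcitabine.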